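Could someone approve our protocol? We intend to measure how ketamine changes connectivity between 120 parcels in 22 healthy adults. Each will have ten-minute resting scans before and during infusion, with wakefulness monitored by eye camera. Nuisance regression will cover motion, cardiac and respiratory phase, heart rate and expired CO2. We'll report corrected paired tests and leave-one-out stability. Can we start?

People will ask about volunteers falling asleep, but your camera will catch that. Look instead at what the stability test varies: people come and go while the nuisance model stays put. Whatever error belongs to a shared method is invisible to such repeats, making findings seem too secure. Peaks in a DNA-length trace can likewise survive repeated readings of one PCR product, yet shift when the reaction itself is redone.

Your nuisance model amounts to one reaction. It probably leaves structured artefacts that grow during infusion, so you could announce stable hyperconnectivity that another analyst would reverse.

Specifically, ketamine gives mostly increases with physiological or tissue regressors, and mostly decreases after removal of noise identified by independent component analysis (ICA). Careful recordings don't prevent this.

Amend the protocol to remove ICA noise jointly with your regressors, and compare against physiology-only, tissue-only and ICA-only versions, retaining 24 motion terms in each. Add a control for regressor count: the tissue model plus phase-randomised ICA and physiological regressors, each correlating with its original below 0.1 in magnitude. Lead with the combined result, but publish the rest, since ICA may overclean.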